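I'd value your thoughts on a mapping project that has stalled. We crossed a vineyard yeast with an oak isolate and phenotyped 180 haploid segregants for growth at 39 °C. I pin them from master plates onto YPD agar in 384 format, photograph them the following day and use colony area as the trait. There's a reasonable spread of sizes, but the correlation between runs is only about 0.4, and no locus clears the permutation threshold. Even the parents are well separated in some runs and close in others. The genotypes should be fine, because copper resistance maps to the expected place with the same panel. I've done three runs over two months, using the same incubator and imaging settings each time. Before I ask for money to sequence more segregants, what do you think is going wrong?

My best bet is that the plates experience different temperatures within and between runs. Near yeast's upper limit, half a degree can change growth substantially, and the parents separating only sometimes suggests that the severity of the stress varies. With copper mapping properly, I'd fix the phenotype before sequencing more.

Next I'd suspect the inoculum, since area after one day depends heavily on how many cells were pinned and how old the master was. One day may also be too early: heat tolerance differences can stay hidden for a day or two, possibly because cells still rely on enzymes and lipids made before the shift. Third is plate position, because edge colonies get more nutrients and also dry faster. Your existing images can help separate these. Plot size by position and compare runs plate by plate. Gradients or whole plates with a different spread suggest temperature, repeating rows or patches suggest pinning, and large outer colonies indicate edge effects. Correct for plate and position, average the runs and remap, which may already reveal a peak.

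Then run a pilot with both parents and about 20 segregants at 38, 39 and 40 °C, with a logger in a dummy agar plate. Use prewarmed, unstacked plates of equal volume and age on one shelf, and pin from fresh source plates grown for a fixed time. Give each strain four scattered positions, fill the border with a spare strain and pin a matching 30 °C plate. Photograph just after pinning and at 24 and 48 hours. Poor repeatability at 30 °C too implicates pinning or plates, while trouble only in the heat points to temperature control or scoring too early. The delay may not apply to your cross on agar, so check by repinning a duplicate 39 °C set onto fresh warm plates daily for about a week, photographing before each transfer to see when sizes and rankings settle.

Choose the condition and passage that separate strains most reproducibly, aiming for a correlation of about 0.8 between independent runs, and repeat the full panel three times. Map heat growth adjusted for growth at 30 °C, so that general vigour doesn't obscure tolerance. If agar stays noisy, try liquid growth rates. If the trait becomes repeatable and still nothing maps, you probably have many small loci, since 180 segregants mainly detect those explaining roughly 10% of the variance or more. That would justify the funding request.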